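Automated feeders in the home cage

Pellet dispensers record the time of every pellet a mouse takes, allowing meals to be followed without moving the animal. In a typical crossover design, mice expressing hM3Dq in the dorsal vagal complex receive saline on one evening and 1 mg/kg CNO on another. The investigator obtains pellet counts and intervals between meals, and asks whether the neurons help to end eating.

A dispenser records the same silence from a sated mouse as from one approaching torpor. Routine CNO doses can excite brainstem neurons enough to depress the whole metabolism, and ordinary rooms, being below thermoneutrality, favour this response. Neither the crossover nor a receptor-free group distinguishes it from appetite control.

The design therefore needs a dose series and two additional measurements. Administer vehicle and 0.03, 0.1, 0.3 and 1 mg/kg on separate occasions. Measure body temperature, for example by thermal imaging, before each injection and after 2 and 24 hours. Because feeders cannot measure energy expenditure, also run the series in calorimetry cages, following three acclimation days and three baseline days, and examine each hour separately.

Meal patterns should then be analysed at the lowest dose that reduces pellet intake without reducing temperature or expenditure. This can be some thirty times below the routine dose, although each preparation requires its own titration. A claim of satiety additionally requires a conditioned taste avoidance test, since a warm mouse may still feel sick.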